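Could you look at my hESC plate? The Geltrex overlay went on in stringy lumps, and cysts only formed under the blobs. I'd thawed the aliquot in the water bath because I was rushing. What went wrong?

The water bath almost certainly gelled your Geltrex before it was diluted. I can't see the plate, but stringy lumps are typical, as it starts setting at around 15°C and then won't disperse. Cells under the blobs got enough matrix to form cysts, while the rest got very little. Encouragingly, that suggests the cells themselves are responsive.

I'd restart with a new aliquot, because rechilling won't reliably restore this one. The plate is fine for testing antibodies, but don't quantify it, and a second overlay would only leave you with cysts of different ages.

Thaw the next aliquot overnight on ice in the fridge. Using chilled tips, add it to ice-cold medium at your usual concentration, typically 2 to 4%, and mix gently. Hold the tube to the light to check for strands, then add it promptly down the well wall without prewarming. Warm medium can cause the same lumps even after a perfect thaw. You should see cysts forming across the well within two or three days.

If a properly thawed aliquot still goes stringy in cold medium, the batch probably warmed during aliquoting or storage, so open a new vial. For rushed days, keep some 100 to 200 µL single-use aliquots, which usually thaw on ice in about an hour.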